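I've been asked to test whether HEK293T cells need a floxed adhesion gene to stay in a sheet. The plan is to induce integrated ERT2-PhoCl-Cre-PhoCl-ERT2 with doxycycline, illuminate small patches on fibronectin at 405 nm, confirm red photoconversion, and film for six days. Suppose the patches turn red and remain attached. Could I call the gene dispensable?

I'd be inferring the end of a process from its beginning, with two separate releases required in between. When both have to occur on one molecule, modest efficiency at each leaves very little finished product, while the early signal can look excellent.

Red tells me that PhoCl has responded to light. It doesn't tell me that Cre has lost both cytoplasmic anchors, and this flanked design can photoconvert without recombining in just such cells. Perhaps too few molecules are cut twice, though the failing version's loss of its first 16 Cre residues could also explain it. Either way, my patches might stay attached because they still have the gene, and I'd dismiss a protein that matters.

So I couldn't conclude that. I'll rebuild with full-length Cre at the free N-terminus, then a single PhoCl, then two ERT2 domains in tandem, letting one cleavage discard both. Since leak would delete the gene in the surrounding sheet, I'll titrate doxycycline from 2-10 nM, stop after 24 hours and illuminate straight after washout. Before interpreting any film, I'll check a recombination reporter and loss of the adhesion protein at days five to six, inside and outside the patches.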